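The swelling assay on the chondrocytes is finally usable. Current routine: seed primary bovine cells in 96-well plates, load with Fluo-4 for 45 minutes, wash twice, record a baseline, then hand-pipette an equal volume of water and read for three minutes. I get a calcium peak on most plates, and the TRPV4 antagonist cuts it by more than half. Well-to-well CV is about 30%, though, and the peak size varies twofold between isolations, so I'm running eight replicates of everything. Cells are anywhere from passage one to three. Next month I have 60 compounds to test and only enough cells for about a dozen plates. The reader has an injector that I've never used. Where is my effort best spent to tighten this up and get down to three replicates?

Put your effort into the injector. Hand pipetting varies the shear, mixing and timing in every well, and chondrocytes respond to all three, so it's probably your largest source of scatter.

Spend one plate setting it up. Try two or three slow to moderate speeds, starting around 50 to 100 µL/s, with both water and isotonic buffer. Choose the fastest at which buffer alone gives almost no signal. Prime thoroughly, match the liquid to the plate temperature, and record 15 seconds of baseline. If the reader works well by well, shorten the read to 60 to 90 seconds provided that captures the peak, and run in blocks with staggered loading so late wells don't sit for hours.

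Next, fix the cells at passage one, with the same seeding density and days in culture, because chondrocytes dedifferentiate as you expand them. Ideally, pool and freeze one batch for the whole screen. Express responses as ΔF/F0, then scale to each plate's vehicle and antagonist controls, which should absorb most of the twofold difference between isolations. If washing leaves bare patches, switch to a no-wash calcium kit, and if dye leaks, try an alternative dye such as Cal-520.

Use a second plate to test uniformity, half vehicle and half antagonist. With triplicates, a 30% CV gives a standard error of about 17%, while a 15% CV gives about 9%, enough to pick out 40 to 50% inhibition. I'd go ahead at 15% or below.

Filling the edges with buffer leaves 60 wells, enough for 48 test wells and six of each control. Sixty compounds in triplicate then take four plates, leaving six for repeats and dose responses. Keep DMSO matched, and check baselines for fluorescent compounds or agonists.

If the CV stays near 30%, screen in triplicate anyway with a lenient cutoff, then retest the best ten at eight replicates on another isolation. That still fits your dozen plates.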